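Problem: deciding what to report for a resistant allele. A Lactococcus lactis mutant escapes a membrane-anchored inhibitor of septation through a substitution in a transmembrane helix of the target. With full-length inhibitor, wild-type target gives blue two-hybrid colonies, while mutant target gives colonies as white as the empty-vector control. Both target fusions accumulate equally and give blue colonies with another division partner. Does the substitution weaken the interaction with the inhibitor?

Yes, that is the supported reading. Full-length assays can mislead when a resistant target gives unchanged colour, which may conceal lost recruitment and invite a claim of hyperactivity. That outcome calls for imaging the inhibitor and retesting with its localizing segment.

Your signal has already fallen to background, so there is no concealed defect for a fragment to uncover. The abundance and partner controls also argue against a broken fusion. Repeat with independent transformants as usual, and report reduced interaction in this assay, without converting colour into an affinity.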